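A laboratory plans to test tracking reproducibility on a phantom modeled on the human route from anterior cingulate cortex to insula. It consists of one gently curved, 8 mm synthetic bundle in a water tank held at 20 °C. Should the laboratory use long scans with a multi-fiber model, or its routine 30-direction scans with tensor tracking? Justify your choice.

Model answer: The anatomy being imitated is a weak route that crosses stronger ones, an arrangement in which tracking tends to follow the dominant signal. In people, anterior–posterior frontal bundles divert its streamlines even with multi-fiber models, and recovery may require dividing directional amplitudes by their standard deviations across subjects.

Such diversion needs a competing orientation within the same voxels. This phantom has only one bundle, and the surrounding water has no preferred direction, so a single tensor can describe its course. The laboratory should choose the routine scans and unmodified tensor tracking, keep seeds and thresholds constant, and compare the reconstructed path across repeats.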